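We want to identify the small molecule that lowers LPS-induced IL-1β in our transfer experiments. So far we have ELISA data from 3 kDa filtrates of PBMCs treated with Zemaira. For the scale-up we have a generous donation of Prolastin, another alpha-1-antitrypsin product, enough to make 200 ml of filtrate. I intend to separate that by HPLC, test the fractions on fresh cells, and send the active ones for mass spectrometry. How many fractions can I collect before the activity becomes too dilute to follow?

Your dilution budget depends on the starting activity, and with Prolastin that is likely to be near zero. Activity goes with the protein's free Cys232 thiol. Zemaira, purified with a reducing step, has plenty, while Prolastin has little. The opposite preference seen with ATP stimulation does not apply to LPS.

First, buffer-exchange both lots and measure their thiols fluorimetrically. Calculate (sample thiol molarity minus blank) divided by protein molarity, using your active lot as the benchmark.

Next, make small serum-free batches at 4 mg/ml for 30 minutes, filter them, and measure thiols at once. Test them on the same donors' cells with 1 µg/ml LPS for six hours. Include untreated-cell, oxidized-protein and cell-free filtrates, the last so that you avoid purifying something carried over from the vial.

Scale up only a lot that works, buying thiol-rich material if necessary, and let a dilution series of its filtrate set the fraction count. Prolastin filtrate can be your comparator for mass spectrometry. Small thiols are plausible mediators, but evidence is sparse, so test every fraction.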